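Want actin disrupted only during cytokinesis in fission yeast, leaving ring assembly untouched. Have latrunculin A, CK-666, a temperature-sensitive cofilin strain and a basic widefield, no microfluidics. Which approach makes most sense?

I'd use latrunculin A, added by hand while you film cells whose rings have already formed. It acts within minutes, and at 25 °C there is a window of roughly 20 minutes between ring completion and constriction, so you don't need microfluidics.

1. Use a ring marker such as Rlc1-GFP, ideally with a spindle pole marker for staging. Myosin can linger after actin has gone, so confirm actin loss with Lifeact or phalloidin in a parallel dish.
2. Stick log-phase cells to a glass-bottom dish coated with soybean lectin (about 1 mg/ml), rinse off loose cells and cover with 200 µl of medium. Avoid agar pads, which make drug addition awkward.
3. Film several fields every one to two minutes for 15 to 20 minutes, so that you know which rings finished assembling before treatment.
4. Gently add an equal volume of medium containing twice the final drug concentration. Use 100 µM final for complete disassembly, keep DMSO at or below 1%, and run a matched DMSO control.
5. Follow cells for at least an hour, grouping them by ring diameter at addition. Septa that are more than about halfway closed can finish without actin, so continued closure doesn't mean the drug failed. Calcofluor at the end will show how far they got.

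If you catch too few cells, enrich them with a cdc25-22 block (about four hours at 36 °C) and release at 25 °C, dosing once rings appear. Alternatively, cps1-191 cells arrest with assembled rings at 36 °C, which suits questions about ring maintenance, although their septum synthesis is defective.

Latrunculin also removes patches and cables. CK-666 at 100 µM is a useful comparison because it removes Arp2/3-dependent patches while sparing the formin-built ring, helping you separate out effects on endocytosis. I'd keep the cofilin strain for questions about filament turnover, since a temperature shift is harder to time and cofilin is also needed for ring assembly.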